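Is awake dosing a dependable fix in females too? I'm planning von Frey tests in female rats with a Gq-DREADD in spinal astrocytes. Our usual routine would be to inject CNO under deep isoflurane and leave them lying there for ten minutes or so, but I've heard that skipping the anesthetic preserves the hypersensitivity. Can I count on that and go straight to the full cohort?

You can count on it in male rats. They become mechanically hypersensitive after awake dosing, and recover in about two days. Dosed untouched under deep isoflurane, they show no threshold change after waking, so your usual routine risks a misleading negative.

For females, treat awake dosing as the best starting point, with success still to be shown in your animals. In males, astrocyte activation weakens or strengthens C-fiber synapses depending on touch-fiber input, and a shortage of that input seems the best explanation for the anesthetic's effect. The weakening is absent in spinal slices from females, however, so the male pattern might not carry over.

Start with a small pilot of DREADD and control-vector females, all given 3 mg/kg CNO intraperitoneally. Dose half of each group awake and free to move, and half by your isoflurane routine. Compare von Frey changes from baseline at about 1.5 and 4.5 hours. A few awake-dosed DREADD males would provide a positive control. If the awake females become hypersensitive relative to their controls, commit the full cohort and dose it awake.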